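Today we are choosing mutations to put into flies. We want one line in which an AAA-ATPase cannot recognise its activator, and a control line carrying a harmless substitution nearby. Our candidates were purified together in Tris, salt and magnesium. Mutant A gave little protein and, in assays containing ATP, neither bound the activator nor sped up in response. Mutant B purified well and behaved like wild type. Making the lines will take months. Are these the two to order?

Notice that A gave a poor yield in a buffer with no nucleotide. Perhaps we have removed a contact, but perhaps A simply tolerates that purification badly. If so, our flies could retain the very interaction we meant to remove. B is uncertain too, since a protein that purifies well can reveal abnormal basal activity when prepared differently.

You may object that the assays contained ATP. However, differences acquired during purification can outlast a brief exposure to it. And two assays on one tube of protein share the same history.

So before ordering flies, we grow cells expressing A, B and wild type, and halve each harvest before lysis. One half sees no added nucleotide. The other sees 1 mM ADP in every buffer, right through size exclusion. Everything else, including magnesium, stays fixed. That is the step to remember.

Next we compare yields, using Bradford because ADP absorbs in the ultraviolet. We work out carryover by dividing buffer ADP by the dilution factor. Diluting twenty-fivefold leaves 40 µM, so all assays are adjusted to 40 µM. Otherwise, ordinary inhibition could confuse us.

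We then measure specific activity with no activator and with saturating activator, keeping both rates and their ratio, since a larger denominator alone shrinks fold stimulation. We measure binding with equal ATP in sample and running buffer, and watch whether the partner lets go. We repeat with independent preparations, comparing each mutant with wild type made the same way.

If A binds in either condition, it is no longer a safe choice for a nonbinder. B earns its place only by matching wild type in both. We report both conditions, check function in cells, and test folding, assembly and bound nucleotide before explaining any discrepancy.

This lesson comes from one enzyme at one ADP concentration, so our first pair of preparations is a pilot. It cannot tell us which better resembles the protein in a fly.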